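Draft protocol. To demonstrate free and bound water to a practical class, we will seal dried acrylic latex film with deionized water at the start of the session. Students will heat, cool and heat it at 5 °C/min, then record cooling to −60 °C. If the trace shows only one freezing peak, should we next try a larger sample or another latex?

Comments. Both alternatives still allow just one session for the effect to develop, and anything slower than its allotted time looks like a failure. Urinary tract tissue infected with BK virus likewise seems not to induce certain defence enzymes if examined early, though they are widespread at three weeks.

Here water probably needs longer to penetrate the film, so you could discard a perfectly suitable latex. Wetting in the pan can leave the freezing bound peak missing despite cycling. Soak the film first:

1. A week before class, weigh dry pieces and immerse them in excess deionized water.
2. On the day, seal the soaked pieces and run the same program.
3. Look between −40 and −50 °C, and try longer immersion before changing latex.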